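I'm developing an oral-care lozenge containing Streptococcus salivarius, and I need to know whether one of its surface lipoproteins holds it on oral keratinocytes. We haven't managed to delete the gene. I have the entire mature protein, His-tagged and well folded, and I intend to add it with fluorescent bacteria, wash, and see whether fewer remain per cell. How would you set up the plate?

Do the blocking with the ligand-binding domain alone, after confirming by flow cytometry that it binds keratinocytes but not your streptococci. The entire protein may reattach to bacteria and tether them to cells, sometimes raising adhesion tenfold when you expected a drop.

Give the domain, the entire protein and an irrelevant control their own wells, starting at 0.1–10 µg/ml for one hour with bacteria. A fall with the domain and a rise with the entire protein support bridging and a role in attachment. Skip the truncation only if the entire protein shows no bacterial binding.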